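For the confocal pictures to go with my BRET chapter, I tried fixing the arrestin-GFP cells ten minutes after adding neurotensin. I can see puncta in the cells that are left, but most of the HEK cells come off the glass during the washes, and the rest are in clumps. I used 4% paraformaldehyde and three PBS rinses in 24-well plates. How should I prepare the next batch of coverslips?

Coat the coverslips with poly-D-lysine and seed more sparsely. HEK cells grip bare glass poorly, and clumps peel away together. The puncta suggest your stimulation is already working.

1. Clean No. 1.5 coverslips in ethanol and dry them. Coat with 0.1 mg/mL poly-D-lysine for an hour, rinse three times with sterile water and air dry.
2. Seed a thoroughly dispersed suspension at about 30,000 to 50,000 cells per well, aiming for 50 to 60% confluence after two days. For transient expression, transfect beforehand and replate.
3. Add warm neurotensin as a small concentrated addition, and include a vehicle coverslip.
4. At ten minutes, skip any rinse and gently add an equal volume of warm 8% paraformaldehyde in PBS. Fix for 15 minutes at room temperature. If you only have 4%, remove the medium by hand and replace it immediately.
5. Rinse with PBS containing calcium and magnesium, pipetting down the wall. Avoid vacuum aspiration and never let the glass dry.
6. Mount in antifade medium. GFP needs no permeabilisation.

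If cells still lift, look after each step to find where, and try fibronectin at 10 µg/mL or live imaging in coated glass-bottomed dishes. Loss only with neurotensin suggests agonist-induced rounding, so try five minutes. Photograph moderately expressing cells, because the brightest can contain aggregates even without agonist.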